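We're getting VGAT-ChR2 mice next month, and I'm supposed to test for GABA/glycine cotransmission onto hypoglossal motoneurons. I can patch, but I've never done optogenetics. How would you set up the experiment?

I'd first show that light evokes both components, then test whether they come from the same terminals. VGAT-ChR2 is expressed in both GABAergic and glycinergic neurons, so a mixed response to full-field light could just be two sets of axons.

Cut 300 µm transverse brainstem slices, starting around P10 to P15, since motoneurons get harder to keep alive with age. Keep the age range tight because the GABA component declines during development, and check for EYFP in the nucleus. Use a CsCl internal with 5 mM QX-314, hold at −60 mV, compensate series resistance, and add 10 µM NBQX and 50 µM APV.

Send a 470 nm LED through the 40× objective, triggered from your digitiser. Start with 1 to 2 ms pulses every 20 seconds at roughly 1 to 10 mW/mm², measuring power under the objective. Expect consistent latencies of a few milliseconds. After a stable baseline, apply 0.3 to 0.5 µM strychnine, then add 3 to 5 µM gabazine, reversing the order in other slices. Higher strychnine concentrations start to block GABA-A receptors. To confirm direct input, abolish the response with 1 µM TTX and restore it with 0.1 to 1 mM 4-AP.

For cotransmission itself, replace calcium with 2 to 4 mM strontium and analyse the asynchronous quanta after each flash. Look for single events with a smooth rise, a fast glycinergic decay and a slow GABAergic tail, occurring more often than chance overlap predicts. Build templates from events recorded in each blocker. A benzodiazepine helps separate them by prolonging the GABA tail. Alternatively, dim the light until you get all-or-none responses and see whether both components fail together, which tests for a shared axon. If expression is weak, minis in TTX allow the same kinetic analysis.

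Run a ChR2-negative littermate as a control, and shield your silver wires from the light, which can produce a convincing artefact.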